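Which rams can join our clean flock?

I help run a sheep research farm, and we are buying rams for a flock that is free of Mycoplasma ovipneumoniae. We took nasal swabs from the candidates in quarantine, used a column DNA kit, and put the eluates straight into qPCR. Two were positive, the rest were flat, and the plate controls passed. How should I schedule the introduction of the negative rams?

Best answer: Keep them in quarantine for now. Nasal eluates can inhibit qPCR enough to flatten true positives, and plate controls won't show it. Rerun them all, straight and diluted 1:10, accepting specific amplification in either well. You may find several times as many positives. Evidence on that gain is thin, so count how many yours gains and loses. Even then, nose swabs can miss most carriers. Before moving any ram, get nasopharyngeal swabs, which collect more target with less background DNA and inhibition, and test those both ways too.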